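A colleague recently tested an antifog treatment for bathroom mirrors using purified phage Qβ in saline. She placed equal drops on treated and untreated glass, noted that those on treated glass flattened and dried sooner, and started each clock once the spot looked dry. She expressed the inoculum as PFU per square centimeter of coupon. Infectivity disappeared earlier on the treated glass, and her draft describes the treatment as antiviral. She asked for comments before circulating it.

The claim is premature because the surfaces received different amounts of phage per wetted area. Flattened drops leave sparser deposits, and spreading a dose over ten times the area can shorten survival severalfold without any antiviral chemistry. Resetting the clock leaves that difference intact, and dividing by coupon area conceals it.

She should measure the footprints in scaled photographs and divide each dose by its footprint. She should then repeat with a common density several logs above detection, preferably keeping equal doses and volumes within equal marked areas. If liquid escapes or retracts, she can set concentration to target density × footprint / drop volume, reporting the unequal doses and drying times. Both surfaces also need a tenfold lower density.

Plotting log time to a common detection limit against log density will show whether the surfaces follow one curve. Shorter survival on treated glass at matched density would suggest an additional effect, although drying speed could still contribute. For now, her data describe only what happens to equal splashes of clean suspension.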